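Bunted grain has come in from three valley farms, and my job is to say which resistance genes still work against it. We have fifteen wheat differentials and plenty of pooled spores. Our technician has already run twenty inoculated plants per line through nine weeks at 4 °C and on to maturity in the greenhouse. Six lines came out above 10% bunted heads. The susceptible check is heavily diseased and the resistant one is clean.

The usual move would be to declare those six genes overcome, but that applies a field threshold to plants that never saw a field. Long, steady chilling followed by indoor growth can make several sound genes look defeated. My checks offer little comfort, since very resistant and very susceptible wheats behave much the same in either place.

So I will write "unconfirmed" beside the six and book land. I need every line and both checks dusted with this spore batch at 0.75 g per 100 g, then autumn-sown at a soil temperature of 5–10 °C. Two randomized blocks, around 140 plants per plot and two seasons are the minimum.

My score will be the percentage of heads with any bunted spikelet. Repeated field scores above 10% mean overcome. Passes need a susceptible check of at least about 50%, and close calls get another field season. Anything failing only indoors stays, flagged for use alongside other effective genes.

Cold is only the suspected cause, and the evidence is limited. I will compare the two settings line by line.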